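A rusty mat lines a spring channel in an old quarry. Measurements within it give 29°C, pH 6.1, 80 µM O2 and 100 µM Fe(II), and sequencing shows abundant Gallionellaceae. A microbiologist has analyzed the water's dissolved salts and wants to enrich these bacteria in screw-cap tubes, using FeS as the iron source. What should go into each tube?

Enrichment reflects growth where the cells actually sit, so begin with their location.

Oxygen enters from above and is consumed near the FeS, which releases Fe(II). In semisolid medium, cells form a band where both are much scarcer than in this spring. In liquid, the oxides they produce should carry them downward. If FeS covers the bottom, they arrive where oxygen is nearly exhausted.

It follows that part of the bottom must be near FeS yet free of it. Lay down 1–2 mL of 0.5% agarose medium. On one side, at a 45° tilt, set 0.5–0.8 mL of 1:1 FeS suspension and medium containing 1.3% agarose. Cover the plug and the remaining shelf with 4 mL of liquid.

Since oxygen drops on the way down, the surface must exceed the field value, so start with air. Since the cells are suited to their own water, match its major ions, pH and alkalinity, and supply nutrients.

The settling argument is inferred from chemistry, so test the design. Measure the shelf in cell-free tubes over two weeks, altering plug size or liquid depth to approach 80 µM O2 and 100 µM Fe(II). Then inoculate diluted mat and check shelf deposits by qPCR.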